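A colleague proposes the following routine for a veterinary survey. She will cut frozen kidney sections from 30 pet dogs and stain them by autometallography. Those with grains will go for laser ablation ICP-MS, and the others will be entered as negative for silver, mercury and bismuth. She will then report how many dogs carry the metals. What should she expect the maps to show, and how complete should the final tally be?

The maps should offer candidate metals in stained kidneys, though some may be empty, and the tally could be too low. In paraffin sections of adult human locus ceruleus, roughly half or more of unstained cases map one of these metals, mostly silver. Frozen dog kidney may behave differently, so she should check the risk directly.

She can add about six unstained cases to her first run, ablating the matching area of adjacent sections, with a processing blank, a positive control and both silver isotopes. Anatomically distributed signal above the blank, with silver-107 and silver-109 in natural proportion, means her screen misses metal. Signal in the blank, only along edges or in the wrong proportion suggests artefact. Six negatives with a working control suggest a miss rate below half, while leaving room for occasional misses.

Any claim that the grains formed on silver will also need a silver-removal control.

Since her goal is a count of carriers, I recommend revising the plan to stain and map all 30 dogs.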